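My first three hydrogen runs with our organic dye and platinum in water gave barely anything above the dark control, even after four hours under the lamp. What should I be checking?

First run a positive control, since that separates a setup fault from a dye problem. Try 0.1 mM Ru(bpy)3Cl2, 2 mM methyl viologen and 30 mM EDTA near pH 5 with your platinum.

If that also fails, check these in order:

1. Oxygen or leaks. Purge through the liquid for 20 minutes and use fresh butyl septa. Inject hydrogen into a blank vial and confirm that it is detectable hours later, using a thermal conductivity detector with argon or nitrogen carrier.
2. Platinum. Try fresh colloid, or photodeposit it from about 20 µM chloroplatinate, allowing for an induction period.

If the control works, look at the dye mixture:

1. Donor and pH. You don't mention a sacrificial donor, and you will almost certainly need one. Compare fresh 0.1 M ascorbate at pH 4 with 10% triethanolamine at pH 8 to 9.
2. Excited state lifetime. Many dissolved dyes relax too quickly to react. If yours is charged, flexible and brighter as a solid, aggregate it in the actual donor solution, since concentrated ascorbate can keep it dissolved. For a cationic dye, titrate in NaI until emission levels off, as iodide pairs with it much better than chloride does. For one with carboxylate groups, try lowering the pH. Planar dyes that quench on stacking may need dilution instead.
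3. Absorption. Check overlap with the lamp and compare spectra before and after irradiation. If it bleaches, filter out UV and change donor.

If nothing helps, add 1 mM methyl viologen and omit platinum. Turning blue under oxygen-free irradiation shows that the dye can deliver electrons.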